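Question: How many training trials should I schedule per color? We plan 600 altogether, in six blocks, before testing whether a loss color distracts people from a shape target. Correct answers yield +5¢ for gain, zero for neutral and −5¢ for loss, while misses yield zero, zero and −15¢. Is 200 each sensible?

Best answer: The allocation depends on your payoffs, in which succeeding shrinks a penalty. Escaping a worse outcome can work as a reward. Finding your loss color saves 10¢, so any capture that you credited to punishment could well come from reinforcement, however you divided the trials.

Score all errors and timeouts as zero. Make correct loss responses lose 10¢ with probability 0.8 and win 10¢ otherwise, and mirror that for gain. People mostly keep responding, but a little less accurately to the loss color, so fixed quotas would leave it undertrained.

Instead, show whichever color has the fewest correct responses, breaking ties randomly. Expect about a fifth more loss trials than gain trials. Leave time to ask what determined their earnings, too. If people deliberately skip loss targets, that color should capture attention, especially in those whose answers mention color.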